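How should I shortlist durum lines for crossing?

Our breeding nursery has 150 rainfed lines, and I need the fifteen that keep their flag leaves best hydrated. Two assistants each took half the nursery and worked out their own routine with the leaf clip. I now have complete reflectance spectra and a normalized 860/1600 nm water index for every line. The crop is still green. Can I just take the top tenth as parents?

Sorting by that index is customary, but it could reward lines simply for being scanned from underneath. Undersides give higher near-infrared and lower 1600 nm reflectance, so they score wetter. The deep water bands point the opposite way, which suggests structure or dry matter is interfering.

Fit PROSPECT, a leaf optical model, to your spectra and rank on equivalent water thickness instead. Its apparent freedom from face bias rests on limited evidence, so rescan both faces of some leaves and run a paired test on each measure before choosing parents.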